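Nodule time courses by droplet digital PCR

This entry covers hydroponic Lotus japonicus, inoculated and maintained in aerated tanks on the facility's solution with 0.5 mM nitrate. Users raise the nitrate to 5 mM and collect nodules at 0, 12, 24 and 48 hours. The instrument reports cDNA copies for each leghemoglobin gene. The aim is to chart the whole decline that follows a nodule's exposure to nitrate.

Most users would scale each count to hour zero and trust the absolute quantification. Yet those starting nodules have already met enough nitrate to repress leghemoglobin, and precise counting cannot recover transcripts lost beforehand.

1. Run every tank without nitrogen for four weeks from inoculation. This matters most, because just two days at 0.5 mM can remove around half of a sensitive transcript and flatten the later curve.
2. Assign replicate tanks to 0 mM nitrate, 0.5 mM KNO₃, 5 mM KNO₃ and 5 mM KCl. The facility dose becomes its own treatment, and KCl reveals salt effects.
3. Sample all groups at every time point, since Lb1 and Lb2 also decline with age.
4. Divide each gene's count by the geometric mean of two stable references to allow for input, then compare it with the nitrate-free value from that hour.
5. Calculate f = 1 − (0.5 mM value / 0 mM value). Such a baseline would multiply fold repression by (1 − f). Weeks of exposure may act differently, so include continuously fed tanks to assess older runs.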